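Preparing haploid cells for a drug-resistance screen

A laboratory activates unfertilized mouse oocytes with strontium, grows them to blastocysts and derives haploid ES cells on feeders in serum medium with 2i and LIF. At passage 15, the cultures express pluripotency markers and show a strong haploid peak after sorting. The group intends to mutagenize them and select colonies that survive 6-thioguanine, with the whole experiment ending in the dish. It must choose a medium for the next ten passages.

The existing medium is suitable. Culture conditions need special attention when sperm-derived haploid cells must retain paternal H19 and IG-DMR methylation to produce pups. Those cells require a Src inhibitor in place of the MEK inhibitor, together with withdrawal of serum after one or two passages. These cells, however, came from unfertilized oocytes and have no paternal imprints to lose. Continue in serum with 2i and LIF, sort for haploid cells shortly before mutagenesis, and select alongside an unmutagenized control. Haploidy is what matters here, because it exposes recessive mutations.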